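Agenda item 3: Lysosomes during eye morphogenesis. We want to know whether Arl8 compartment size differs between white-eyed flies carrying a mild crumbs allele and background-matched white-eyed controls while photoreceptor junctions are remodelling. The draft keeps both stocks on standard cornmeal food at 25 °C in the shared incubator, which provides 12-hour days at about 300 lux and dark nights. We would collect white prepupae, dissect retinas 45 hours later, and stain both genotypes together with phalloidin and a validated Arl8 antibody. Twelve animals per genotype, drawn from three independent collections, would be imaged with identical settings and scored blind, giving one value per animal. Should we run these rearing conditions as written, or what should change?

If we saw larger Arl8 compartments in the mutant, our first competing explanation would be light damage. Photoreceptors with compromised Crumbs are vulnerable to light-induced degeneration, and white eyes lack screening pigment. Matching the controls would not remove that problem, because the same illumination could injure only the mutant and enlarge its lysosomes secondarily.

But we have to ask whether that mechanism can operate in the tissue we are collecting. At 25 °C, 45 hours after the white prepupa is a little under halfway through pupal development. The apical membranes and junctions are reorganising, while substantial rhodopsin expression and functional rhabdomeres come considerably later. The degeneration we would worry about involves mature photoreceptors under sustained, usually much brighter, light. Our retinas will receive a modest 300 lux cycle before that machinery is in place. The same timing removes the case for carotenoid-depleted food, since there is essentially no rhodopsin load to reduce.

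A developmental delay could also masquerade as a size difference, because lysosomes change as tissue remodels. However, white prepupae mark a brief window, so collecting them cancels differences in larval growth, and we have no particular reason to expect a mild allele to shift the next 45 hours appreciably. Both stocks also share their food, temperature and light schedule.

That leaves us with differences introduced by background or measurement. The white mutation affects pigment granules, which are related to lysosomes, but both stocks carry it. Joint staining, fixed settings and blind scoring guard against apparent size changes from handling, while three collections and one value per animal keep a single vial or retina from dominating.

We should run the rearing conditions as written, with standard cornmeal food, 25 °C and 12-hour days at about 300 lux. We can be confident that light-induced degeneration is not a meaningful confound this early in development.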